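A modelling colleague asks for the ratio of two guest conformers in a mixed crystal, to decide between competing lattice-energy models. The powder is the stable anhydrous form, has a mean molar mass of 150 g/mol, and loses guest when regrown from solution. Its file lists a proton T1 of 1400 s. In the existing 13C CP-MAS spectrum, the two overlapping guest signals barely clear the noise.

Fitting that spectrum cannot distinguish the models, and further averaging yields only about fifty scans daily. Shorten T1 first.

1. Record a diffractogram and keep untreated powder, so that damage can be recognized.
2. Add 1.5 mg anhydrous CuCl2 per 100 mg (about 1.6 mol%) and ball-mill without solvent for 30 minutes at 30 Hz. This is the decisive step. Even dry, paramagnetic doping can bring T1 near one second while preserving the form.
3. Repeat the diffractogram, because evidence for this recipe is narrow. Extra reflections, shifts or a halo mean starting again more gently. Solvates and metastable, easily amorphized or copper-reactive solids may not survive.
4. Run saturation recovery across 0.01–30 s, adding much longer delays to catch undoped regions. If recovery stays slow, increase milling or copper, then recheck structure and linewidths.
5. Recycle at 1.3 times the new T1 for best sensitivity. Tens of thousands of scans may now fit overnight.
6. Verify the fitted ratio independently, for example by crystallography on an untreated crystal, before ranking models. Milling could alter populations without altering the diffractogram.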